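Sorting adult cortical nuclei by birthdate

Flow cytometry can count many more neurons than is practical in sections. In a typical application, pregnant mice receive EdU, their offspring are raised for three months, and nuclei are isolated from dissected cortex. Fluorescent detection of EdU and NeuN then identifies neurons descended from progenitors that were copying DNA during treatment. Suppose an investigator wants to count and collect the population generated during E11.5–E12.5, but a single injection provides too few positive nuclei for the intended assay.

Most people would first try injecting every three or four hours, so that no progenitor completes S phase unmarked. Yet the sorter needs adult tissue, and this schedule may provide none. In ICR dams, six doses of 15 mg/kg at four-hour intervals during E11.5–E12.5 cause almost complete loss through stillbirth or abandonment. The same regimen during E10.5–E11.5 lets somewhat over half the pups grow up. Tolerance thus appears to depend on stage, and survival limits the schedule before coverage does.

The procedure is as follows.

1. Use robust mothers such as ICR females, and introduce any nuclear reporter through the father.
2. Restrict each pregnancy to one 24-hour window. Additional days require separate dams and their own pilots.
3. Give four intraperitoneal injections of 15 mg/kg, six hours apart, for 60 mg/kg in total. If noon on the plug day is E0.5, suitable times are noon on E11.5, 18:00, midnight, and 06:00.
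4. Follow pilot litters through delivery and nursing before booking the sorter. This schedule permits survival, but the rate is uncertain, so record stillbirths and abandonment yourself.
5. Respond to heavy losses with fewer injections at longer intervals. Dividing the drug into smaller, frequent doses is an unproven remedy, because repeated handling may be partly responsible.
6. Section some brains at birth alongside single-injection controls. Expect roughly five times the density of labeled subplate neurons.
7. In adults, gate single nuclei, set the EdU threshold with unlabeled tissue, and calculate coverage as double-positive nuclei divided by all NeuN-positive nuclei.

Keep dissections consistent and sample several rostrocaudal levels. A preparation containing all layers will give a much lower fraction than layer 6b alone, so that value cannot justify more injections. Even high coverage does not establish saturation, and inherited label can mark neurons born after the window. Other strains, stages, or analogs need fresh pilots.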